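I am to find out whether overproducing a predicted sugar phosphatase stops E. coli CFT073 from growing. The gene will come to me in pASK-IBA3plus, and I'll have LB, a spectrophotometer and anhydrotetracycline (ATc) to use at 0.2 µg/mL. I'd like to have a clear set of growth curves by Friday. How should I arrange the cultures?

Ordinarily I'd add ATc at inoculation and compare with untreated cells, but that could make a harmless phosphatase look inhibitory. Such early dosing slows CFT073 in LB even when its pASK-IBA3plus is empty. Plasmid-free cells wouldn't alert me, since they aren't significantly slowed.

Dosing at OD600 0.5 leaves the empty vector without detectable inhibition and still reveals an arrest. I'll grow triplicates to that density, induce half of each and check that the empty-vector halves match. Then I'll judge the phosphatase against the empty vector induced at that same density.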